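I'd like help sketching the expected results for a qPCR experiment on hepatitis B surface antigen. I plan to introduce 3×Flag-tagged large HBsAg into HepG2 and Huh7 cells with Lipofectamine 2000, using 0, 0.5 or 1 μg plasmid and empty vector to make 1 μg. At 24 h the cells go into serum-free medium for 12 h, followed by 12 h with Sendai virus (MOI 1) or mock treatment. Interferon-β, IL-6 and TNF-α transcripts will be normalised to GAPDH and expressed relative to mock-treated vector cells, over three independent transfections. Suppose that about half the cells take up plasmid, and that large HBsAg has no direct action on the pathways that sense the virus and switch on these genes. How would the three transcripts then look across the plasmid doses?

A cell in this experiment first meets lipid and DNA, makes plasmid-encoded protein for a day, loses serum, and finally encounters Sendai virus. Transfection and starvation could alter its responsiveness, but every well receives 1 μg of DNA and the same schedule. Any priming or dampening from those steps is therefore shared across doses. Twelve hours after infection, viral RNA should still be stimulating RIG-I, so the response should remain measurable.

The experience that does vary with dose is making large HBsAg. Without excess small surface protein, it is largely retained in the endoplasmic reticulum and can provoke an unfolded protein response. This could indirectly raise inflammatory transcripts or, if severe, slow translation and viral replication. However, only half the cells carry plasmid. If they lost a fifth of their response, the bulk signal would fall by roughly 10%, or about 0.15 cycles. Halving the signal would require them to become essentially unresponsive, assuming both halves normally contribute equally. That is unlikely after two days of expression in otherwise healthy cultures. Increases have no such ceiling, but stress-driven transcription would probably be more visible against the low mock baseline than against viral induction. BiP or spliced XBP1 measurements would help interpret any such drift.

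The expected plot is therefore approximately flat across 0, 0.5 and 1 μg for all three transcripts. Mock values should lie near 1, possibly with a small rise in IL-6 or TNF-α at the highest dose, and mock interferon-β may be near the detection limit. Sendai should lift each transcript to its own level, probably most strongly for interferon-β, with similar bar heights at every dose. The size of induction may differ considerably between HepG2 and Huh7, but neither should show substantial dose-dependent suppression.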